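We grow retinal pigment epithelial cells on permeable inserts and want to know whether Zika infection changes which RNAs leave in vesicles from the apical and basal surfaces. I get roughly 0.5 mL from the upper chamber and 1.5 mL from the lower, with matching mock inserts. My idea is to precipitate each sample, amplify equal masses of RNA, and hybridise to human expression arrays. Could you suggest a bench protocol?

Remove virion RNA before you precipitate. Zika particles will collect with the vesicles, perhaps unequally between chambers. Even with human probes, viral genomes count towards your input mass, and any host RNA travelling with virions will look like vesicle cargo.

The key is to heat the medium with RNase already in it. Virions are the more heat-sensitive particles, so their RNA becomes exposed while surviving vesicles keep theirs enclosed. RNase cannot penetrate unheated virions, and heat without RNase abolishes detectable infectivity yet leaves some viral RNA.

1. Centrifuge the medium for 1 hour at 5,000 × g and 4°C, and collect the liquid.
2. Bring it to 1 U/mL RNase A. Avoid detergent, which would open vesicles.
3. Keep it at 56°C for a full hour.
4. Pellet denatured protein for 15 minutes at 3,000 × g and 4°C.
5. Transfer the supernatant and precipitate with ExoQuick-TC as directed.
6. Drain the pellet well and lyse it straight into a strong denaturant, so leftover RNase cannot degrade the cargo.

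Put both chambers and every mock through all six steps, or handling differences will look biological.

The evidence is limited to West Nile virus, and vesicle preservation is only qualitatively established, so rehearse on spare medium from the chamber with more virus. Prepare untreated, heat-only and heat-plus-RNase pellets, and run plaque assays and Zika RT-PCR on each. Proceed if the untreated pellet is positive in both and the fully treated one is negative in both. Stay in normal containment until inactivation is confirmed.

Also look for intact particles near 100 nm by electron microscopy, for CD9, CD63 and Hsp70 by blotting, and for cargo with an RNA-selective dye. Measure a few host RNAs in mock medium with and without treatment, remembering that some decline may reflect RNA outside vesicles. Your arrays will describe a mixed vesicle population, and this preparation cannot tell you whether untreated vesicles carry Zika RNA.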